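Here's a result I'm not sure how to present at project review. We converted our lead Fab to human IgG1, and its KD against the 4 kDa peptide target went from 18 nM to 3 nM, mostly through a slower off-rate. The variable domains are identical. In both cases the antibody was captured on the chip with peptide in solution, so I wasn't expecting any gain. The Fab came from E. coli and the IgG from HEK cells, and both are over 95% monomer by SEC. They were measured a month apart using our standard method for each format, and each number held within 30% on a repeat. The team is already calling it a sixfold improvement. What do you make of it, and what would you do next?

I'd treat the sixfold as a difference between assays until both formats have been run side by side. You're right about avidity: a monomeric peptide binds each arm independently, so the IgG should gain none. The repeats only show that each method is consistent.

These are the causes I'd consider, likeliest first:

- The two methods bias the off-rate differently. My best bet is Fab leaking from its capture surface, especially if that is NTA or anti-His. Losing just 1% of the Fab equals about 12% of the maximum peptide signal, which looks like faster dissociation. Fab-loaded blanks correct ordinary leakage, but peptide binding may itself release a singly His-tagged Fab from anti-His, a loss that blanks miss. Also compare temperature, buffer, peptide lot and fitting window.
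- The IgG surface is too dense, so peptide rebinds. This usually lowers the apparent on-rate too, and improves with less capture and faster flow.
- The peptide self-associates or is on a multivalent carrier, letting it bridge IgG arms. Look for biphasic dissociation or a response above the theoretical Rmax, and try fresh, free peptide.
- The proteins really differ, perhaps through a modified Fab N-terminus or variable domain glycosylation in HEK cells. SEC could miss either, so check intact mass. A simply inactive fraction would lower Rmax without changing KD.

Start with the existing raw curves and blanks, which may reveal drift today. If the Fab was on anti-His, look for sagging plateaus or negative tails that grow with concentration despite a clean reference. If you see them, fit the phases separately, cutting association before the downturn and letting dissociation decay to a free offset, since forcing it to zero inflates the off-rate.

Then run both formats on one anti-Fab or anti-CH1 surface with the same peptide dilutions, roughly 0.5 to 200 nM, at 50 µL/min or more. Use two capture levels, giving Rmax values near 15 and 40 RU, each with antibody-loaded blanks.

If the gap closes, it was the method. If it persists, digest the IgG to Fab. A result near 3 nM points to the E. coli material, while 18 nM points to a real effect of the intact format. Solution competition is the fallback if the surface data remain ambiguous.

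At review, I'd say: "The IgG retains binding, with an apparent KD of 3 nM versus 18 nM for the Fab in a different assay. A matched comparison is needed before we claim an improvement."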